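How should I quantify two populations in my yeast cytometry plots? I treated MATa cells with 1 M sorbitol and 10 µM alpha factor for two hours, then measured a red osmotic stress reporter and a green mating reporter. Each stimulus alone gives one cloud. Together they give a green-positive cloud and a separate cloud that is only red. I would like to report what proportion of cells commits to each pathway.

First find out whether the red-only cells are alive. Sorbitol with high-dose pheromone can kill around a third of cells in two hours, even though sorbitol alone is well tolerated. Dead cells stop making reporter and can fluoresce red, so simply gating your clouds could turn death into apparent commitment.

Stain untreated, pheromone-only, sorbitol-only, and combined samples with 0.01% methylene blue. Count several hundred cells each under a microscope, and divide blue cells by the total. Also give a reporter-free strain the combined treatment, because any red cloud it produces is spurious.

Then repeat with KCl, where you can expect only about one cell in twenty to die. Mix log-phase culture 1:1 with normal-strength synthetic complete medium containing 1.5 M KCl and 20 µM alpha factor. Exclude dead cells with a viability dye in a channel separate from both reporters, and state the fraction excluded. Survivors can activate both pathways.

These rough death rates rest mainly on one strain background, and the mechanism is unknown, so check your own strain with KCl too.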